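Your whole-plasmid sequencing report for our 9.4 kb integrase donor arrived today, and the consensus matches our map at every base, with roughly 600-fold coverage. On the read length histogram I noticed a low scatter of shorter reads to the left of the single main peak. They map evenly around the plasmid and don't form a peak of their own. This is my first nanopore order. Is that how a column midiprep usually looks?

Yes, that's how a good column midiprep usually looks. A single main peak at about 9.4 kb and a consensus matching your map at 600-fold coverage is the result you want.

The shorter reads are mostly pieces of your own plasmid. The usual library preparation opens each circle at a random position, so molecules cut once give full-length reads, while those cut more than once give shorter ones. A little shearing during purification and some reads ending early add to the scatter. Because these events are random, the fragments map evenly around the plasmid, as yours do. A substantial deletion product or second plasmid would normally form its own peak.

You can go ahead with this prep without further cleanup or resequencing. Keep the report and a glycerol stock of the same clone, and in future preps look out for a distinct smaller peak or one near 18.8 kb, which would suggest a dimer.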